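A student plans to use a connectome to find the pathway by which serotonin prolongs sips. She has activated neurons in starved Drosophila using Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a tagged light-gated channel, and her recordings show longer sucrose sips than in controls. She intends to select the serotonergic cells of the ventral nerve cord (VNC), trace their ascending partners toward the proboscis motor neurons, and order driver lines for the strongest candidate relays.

Question 1. Which cells should her search start from?

It should start from every group she may have activated. This intersection can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons along with the VNC cells. She should image the channel's tag with serotonin co-staining in several flies of her behavioral genotype, counting both clusters and including them until shown otherwise.

Question 2. Why could tracing only from the VNC waste her driver order?

A connectome will probably offer some route from the cord to the proboscis, whether or not that route caused the behavior. Meanwhile, the SEL cells occupy the position of known sugar-responsive neurons and might alter feeding without any ascending relay. That possibility is unproven, but her recordings implicate only the combined VNC, SEL and PLP population.

Question 3. What would justify narrowing the search?

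She should remove the remaining brain expression, confirm its absence by staining, and retest starved flies. If sips still lengthen, VNC partners are reasonable candidates. Activating SEL neurons with a selective driver would show whether their partners also deserve attention.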